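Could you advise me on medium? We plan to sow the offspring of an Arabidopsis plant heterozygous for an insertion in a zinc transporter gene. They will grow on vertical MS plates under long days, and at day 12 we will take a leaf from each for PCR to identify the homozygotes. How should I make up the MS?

A metal transporter mutant on a medium available from many sources does make me pause, because products with one name can differ enough to change a sensitive measurement. One brand of the euthanasia drug pentobarbital nearly silences flow responses in rat arteries while another spares them, possibly because of additives.

With MS, the concern is citrate, which is outside the standard formula but reaches 50 µM in one premix. It can lower seedling iron and produce zinc differences between genotypes, so metal comparisons call for medium made from salts, with citrate added separately.

That requires a readout that responds to nutrition, however. Yours is whether a seedling inherited an insertion, which was settled at fertilisation. Use ordinary premix, adjust to pH 5.7, add agar, autoclave and sow.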